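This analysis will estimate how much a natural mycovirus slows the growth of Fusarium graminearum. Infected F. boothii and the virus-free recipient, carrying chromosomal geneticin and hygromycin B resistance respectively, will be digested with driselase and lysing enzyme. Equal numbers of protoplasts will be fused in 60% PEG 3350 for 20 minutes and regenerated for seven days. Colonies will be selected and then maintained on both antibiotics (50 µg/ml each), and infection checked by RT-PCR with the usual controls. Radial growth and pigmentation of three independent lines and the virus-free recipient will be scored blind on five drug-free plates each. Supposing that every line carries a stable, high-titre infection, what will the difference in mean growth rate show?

The difference will show the combined effect of the virus and of carrying F. boothii genetic material, so it cannot be read as the amount by which the virus slows growth.

Donor DNA would be a minor concern if fusion only occasionally carried it over and selection recovered the recipient alone. Here, however, geneticin resistance lies on a donor chromosome. A recipient that acquires only cytoplasm and virus, which is the line we want, will be killed or suppressed on the two antibiotics. Survivors must hold both markers, as heterokaryons, hybrids or recombinants, and continued double selection keeps them that way. Such mixtures between species can alter growth and pigmentation substantially without any virus.

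Agreement among three independent lines will not resolve this, because all three passed through the same selection. Drug-free assay plates remove antibiotic stress but do not reliably restore the recipient genome, and RT-PCR establishes only that the virus is present.

We should instead select on hygromycin alone, isolate single conidia, and keep virus-positive lines that are geneticin-sensitive and match the recipient at markers on each chromosome. Passing the virus from these into a fresh recipient by hyphal anastomosis would further separate it from the effects of fusion. Comparing those lines with the recipient, and with virus-free derivatives of the same lines, will then estimate the growth cost of infection, with recovery after loss of the virus confirming the cause.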